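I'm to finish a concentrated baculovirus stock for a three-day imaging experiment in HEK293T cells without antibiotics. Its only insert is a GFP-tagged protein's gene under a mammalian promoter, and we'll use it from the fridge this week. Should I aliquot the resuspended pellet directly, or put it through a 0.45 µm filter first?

Freeze–thaw damage would be the usual concern, but this stock will never be frozen.

I do pause at a separation step applied to a delicate assembly, since weakly held parts can come away unnoticed. Splitting ribosomes by removing magnesium, for instance, also sheds some of their proteins while their RNA stays intact. With baculovirus, filtering a concentrate can severely reduce delivery of free protein carried beneath the envelope, probably through shearing, although titre hardly moves.

To be hurt by that, I'd have to depend on ready-made protein. Ours will be made in the recipient cells, so only the genome needs to arrive, and stocks used for DNA delivery tolerate filtration.

I'll take the second route: filter into a sterile tube, aliquot, keep at 4 °C and titre as usual by GFP at 24 hours.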